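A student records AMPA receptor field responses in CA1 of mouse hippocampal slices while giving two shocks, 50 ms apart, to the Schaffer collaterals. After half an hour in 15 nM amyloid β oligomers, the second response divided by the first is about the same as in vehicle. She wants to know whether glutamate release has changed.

**Most people would first read the steady ratio as steady release. Is that safe?**

No. Release can rise at low oligomer doses and fall at higher ones, and the ratio also depends on receptors.

**What could hide an increase?**

Resting AMPA receptor desensitization might, although this is unreplicated and labs disagree on whether desensitization normally lowers the ratio.

**How should she check her preparation?**

She should compare release between groups with FM1-43 or pHluorin imaging. For support, she can block desensitization with cyclothiazide in both groups, measuring its own effect against time-matched slices without it.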